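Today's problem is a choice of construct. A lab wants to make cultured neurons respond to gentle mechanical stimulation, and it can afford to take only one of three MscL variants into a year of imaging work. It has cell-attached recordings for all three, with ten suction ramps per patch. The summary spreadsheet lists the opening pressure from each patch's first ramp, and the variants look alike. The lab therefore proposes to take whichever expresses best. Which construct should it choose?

You can't choose yet, because that spreadsheet could hide a nearly twofold difference in threshold. Early ramps often evoke partial responses, bursts of small events that start at similar pressures whatever the variant. A mutation may show itself only in the full responses that emerge with repetition, which are larger, quieter and shut sharply on release. Probably the cytoskeleton shields the membrane at first.

So reopen all ten sweeps. Hide the construct names and pressures, discard sweeps that miss baseline afterward, and sort the rest by shape. Then read the pressure at current onset, average each class within each patch, and rank the constructs on full responses, counting cells as replicates. A patch that never converts contributes no full threshold. Report how often that happens, along with partial thresholds and cycles to conversion.

The evidence for this is narrow, so confirm your favorite in excised patches and check that reporter-only cells stay quiet. And before committing the year, try your intended stimulus on undisturbed neurons, whose behavior may be closer to those early responses.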